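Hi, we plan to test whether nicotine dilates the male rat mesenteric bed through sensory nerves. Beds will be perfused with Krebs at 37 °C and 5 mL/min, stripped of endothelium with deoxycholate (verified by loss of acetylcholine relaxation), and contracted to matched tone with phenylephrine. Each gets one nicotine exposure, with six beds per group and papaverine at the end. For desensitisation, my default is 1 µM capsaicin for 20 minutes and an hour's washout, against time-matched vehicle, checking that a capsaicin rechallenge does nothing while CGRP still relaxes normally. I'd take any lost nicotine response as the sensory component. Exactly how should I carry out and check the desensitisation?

The treatment must silence sensory fibres while leaving the muscle able to relax. Capsaicin at 1 µM for 20 minutes is a conventional exposure for this preparation, and its direct effects on smooth muscle arise mainly at higher concentrations and reverse on washing. An hour at 5 mL/min passes 300 mL through the bed, while replenishing peptide requires supply from cell bodies that are no longer attached. Neither carryover nor recovery is therefore a serious threat, and matched tone with normal CGRP relaxation would exclude a relevant loss of muscle responsiveness.

Deoxycholate could injure the nerves, but both groups receive it, and capsaicin relaxation in the vehicle beds would demonstrate surviving sensory function. Nicotine tachyphylaxis is avoided by the single exposure. Nicotine may also act on sympathetic terminals that then recruit sensory fibres, but that dilation would still be mediated by sensory nerves, which is the question being asked.

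A failed rechallenge could reflect TRPV1 desensitisation without complete peptide depletion. That would leave some sensory dilation intact and underestimate the component, so it limits what can be said about a residual response without undermining the interpretation of a lost one. The rechallenge itself would desensitise control beds, so it belongs after nicotine.

The sequence follows from this. After denudation and the acetylcholine check, perfuse 1 µM capsaicin or matched vehicle for 20 minutes at resting tone, then wash for 60 minutes with drug-free Krebs. Raise tone to the matched level with phenylephrine and give nicotine. Once tone has recovered, give a submaximal dose of CGRP, allow recovery again, and challenge both groups with 1 µM capsaicin. Finish with papaverine and express responses relative to its maximum. Successful desensitisation means capsaicin relaxes only the vehicle beds while CGRP relaxes both groups similarly.

With those results, there is little risk in attributing the lost nicotine response to capsaicin-sensitive sensory nerves, and the protocol can go ahead as planned.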